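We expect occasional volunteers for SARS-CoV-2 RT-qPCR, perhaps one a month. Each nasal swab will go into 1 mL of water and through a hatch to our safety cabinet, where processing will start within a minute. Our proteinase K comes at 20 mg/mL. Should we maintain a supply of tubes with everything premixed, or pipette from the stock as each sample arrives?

Adding a protective reagent after collection always makes me ask what happens in between. A specimen left active can consume its own contents, increasingly so with delay. When swabs travel for days, nasal RNases probably erode viral RNA and weaken the signal. That is the reason for putting proteinase K in the water beforehand, where it keeps for a couple of weeks.

Such loss needs a waiting period, however, and your hatch removes it. The enzyme reaches the swab at practically the same moment either way, and you have a cabinet for opening infectious tubes. Premixed batches would mostly expire unused.

Take your second option. Add 20 µL of stock on receipt, recap, and incubate for 30 minutes at 37°C and 30 at 75°C before extracting as usual.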